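On a quick reading, I'd have taken a threefold pigment difference between the faces of a mouse ear as a threefold gain on the face given ultraviolet light. But the shaded face loses pigment from its deeper skin, and nobody knows why. A rise of half and a fall of half would give that same ratio.

The remedy is to measure unirradiated animals. What I take from this is that even a built-in control needs outside evidence of how it behaves.

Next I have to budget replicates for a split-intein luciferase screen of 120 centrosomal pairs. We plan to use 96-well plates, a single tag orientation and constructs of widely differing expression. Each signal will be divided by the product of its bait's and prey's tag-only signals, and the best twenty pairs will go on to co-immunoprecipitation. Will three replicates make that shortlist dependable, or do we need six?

Here is another built-in control taken on trust, and an error in a reference survives any amount of averaging. The pair's signal is my exposed face and the tag-only product my shaded one. The match is loose, since my reference is supposed to vary, so I need a whole calibration line where the ears need a baseline. Background in this assay can grow much less than proportionally with the product. Division then overcorrects, and six replicates would just promote poorly expressed non-binders more reproducibly.

I'll start with three and spend the saved wells on about eighty presumed non-interacting pairs, with non-centrosomal partners, covering the candidates' products. They must share an experiment with the candidates, known positives and tag-only controls. I'll fit log signal against log product using negatives only, check that a few held-out negatives lie along the line, and send forward the twenty candidates that stand highest above it.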